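Dear Amara,

A dish of mouse tumour cells given a cancer-treating adenovirus can stay healthy and show no trace of the virus's fluorescent marker. Yet the virus may be inside, making its earliest protein. Infection has stalled before the steps that produce light or killing, so screening on those discards useful cells.

Similarly, young brain organoids can convert one thyroid hormone into another while none of the product appears in their medium. Possibly they retain or destroy it. Break up the tissue and the enzyme is readily measured. Both tests demand a further event beyond the one of interest, and report nothing when that event fails.

Now to your project.

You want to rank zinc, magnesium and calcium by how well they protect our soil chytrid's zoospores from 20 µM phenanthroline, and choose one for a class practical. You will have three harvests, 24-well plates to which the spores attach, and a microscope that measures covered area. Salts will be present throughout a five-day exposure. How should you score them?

Covered area also demands a further event, namely growth. Survival corresponds to viral entry or hormone conversion, and enlargement to fluorescence or release. Arrested spores cover about as little area as dead ones, so a day-five ranking could tie a protective salt with a useless one. Unlike the virologist, you have no early protein to look for, but you can lift the obstacle to the later step.

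A metal can preserve these spores while leaving them unable to grow in the chelator, so score twice. Set up duplicate wells with 100 µM ZnCl₂, 20 mM MgCl₂ or 20 mM CaCl₂, each with and without chelator, plus chelator-only and solvent wells. Image on day five, change every well to 1 mL of plain medium, and image again on day nine. Rank the salts by their day-nine gain over identically handled chelator-only wells, confirming that the gain is sporangia and not precipitate.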